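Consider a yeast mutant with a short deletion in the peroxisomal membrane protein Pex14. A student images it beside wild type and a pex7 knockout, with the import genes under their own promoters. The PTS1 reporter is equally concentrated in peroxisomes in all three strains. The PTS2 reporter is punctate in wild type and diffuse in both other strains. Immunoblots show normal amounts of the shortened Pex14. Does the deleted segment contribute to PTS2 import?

When a mutant appears normal, surplus Pex7 may be covering a defect, and the carrier must be lowered before the segment is judged dispensable. Here the PTS2 reporter is already cytosolic at native expression, so nothing is being hidden and depletion is unnecessary.

Proceed with the ordinary comparison. Measure peroxisome-to-cytosol fluorescence for both reporters in independent cultures, and report that the segment is needed for normal PTS2 import. Intact PTS1 import argues against a general peroxisome failure. The images leave open whether Pex7 has trouble entering or returning.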